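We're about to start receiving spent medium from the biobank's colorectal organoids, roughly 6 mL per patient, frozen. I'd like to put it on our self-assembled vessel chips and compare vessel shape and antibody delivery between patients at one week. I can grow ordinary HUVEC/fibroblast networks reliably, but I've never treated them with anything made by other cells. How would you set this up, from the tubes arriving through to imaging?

Grow your networks as usual, then treat from day 4 to day 7, so that patient medium acts on vessels that have already connected. The key control is the biobank's own organoid medium, incubated with matrix but no organoids, because ingredients such as EGF, Noggin and TGF-β or p38 inhibitors can alter vessels themselves. Request plenty now, along with each sample's recipe, conditioning time and approximate cell number.

Store arriving tubes at −80 °C. Thaw each once on ice, spin at 2,000 g for ten minutes, pass through a low-binding 0.22 µm filter and refreeze in single-feed aliquots. Keep a little for mycoplasma testing and a VEGF ELISA.

Start at one part spent medium to two parts vessel medium, keeping final serum and supplements constant. Tumour medium keeps vessels sprouting and widening, and half or more can distort them until perfusion is unreliable. The limit may differ for organoids, so first try a small patient pool and the blank at 20% and 33%. Also compare your usual feed with dropping added VEGF and FGF after 24 hours, which may help controls stabilise. Use one schedule and dose for everyone, chosen to change vessel shape while 70 kDa dextran still crosses on day 7.

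At one-third, four chips given 300 µL daily for three days use 1.2 mL, so each sample covers the pilot and two independent runs with some spare. If even 20% blank harms the vessels, ask for a 24 to 48 hour collection without inhibitors.

Randomise chips on day 4, and include blank, ordinary medium and a 50 ng/mL VEGF control in every run. Keep cell lots, passage and reservoir heights fixed, and run several patients together so that batch differences don't masquerade as patient differences. Treating from seeding is better for studying vessel formation, but uses more sample and risks closed networks.

On day 7, take confocal stacks of three preset fields per chip for diameter, branching and vessel coverage, using labelled HUVECs or a lectin stain afterwards. Gently perfuse fluorescent antibody at around 20 µg/mL, level the reservoirs and image every three minutes for half an hour. Non-binding IgG is best for measuring transport alone. Report the perfused fraction alongside permeability, since either can limit delivery, and average fields within each chip before comparing each patient with that run's blank.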